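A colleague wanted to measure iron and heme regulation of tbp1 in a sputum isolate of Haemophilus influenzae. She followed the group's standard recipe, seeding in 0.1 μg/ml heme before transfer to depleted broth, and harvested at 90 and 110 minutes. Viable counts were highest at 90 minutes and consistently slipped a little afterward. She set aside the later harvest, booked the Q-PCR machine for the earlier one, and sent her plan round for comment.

Repeat the experiment with a better-supplied seed culture, starting at about 2 μg/ml heme, before trusting either harvest. A reproducible fall in counts, however modest, casts doubt on the samples taken before it. Cells probably run low on stored heme while they can still form colonies, and their RNA can be too variable for Q-PCR at the very top of the growth curve. Dropping the 110-minute harvest therefore does not make the 90-minute harvest safe.

The repeat should go as follows.

1. Prepare seeds in brain heart infusion with 10 μg/ml NAD and a range of heme concentrations that includes 0.1 and 2 μg/ml. Incubate for two hours at 37°C.
2. Wash once with phosphate-buffered saline containing 0.1% gelatin. Transfer at about 2 × 10⁷ CFU/ml to broth with NAD, 150 μM deferoxamine and no added heme. Run replete controls alongside.
3. Take viable counts every half hour to at least 150 minutes. Stopping at the last harvest could hide the warning.
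4. Compare total RNA and target transcript yields among independent cultures at each harvest, especially the earliest. Little is known about when the variability starts or how large it becomes, and counts cannot predict it.
5. Check that tbp1, hitA and hxuC rise severalfold or more with depletion and fall once iron and heme are restored, with ompP2 unchanged. Subtract gyrA Ct from target Ct to get ΔCt, then replete ΔCt from depleted ΔCt to get ΔΔCt. Fold change is 2^(−ΔΔCt).
6. Adopt the lowest seed concentration at which viability holds, RNA is reproducible and regulation is clear.

If she later compares this isolate with the group's other strains, she should seed them all at one concentration that they all tolerate. Otherwise, differences in the severity of starvation could be mistaken for differences between strains.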